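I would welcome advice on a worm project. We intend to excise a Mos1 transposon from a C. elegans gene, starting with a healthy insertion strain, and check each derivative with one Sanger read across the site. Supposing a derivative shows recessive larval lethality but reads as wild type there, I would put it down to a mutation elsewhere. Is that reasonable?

Map it first, because your read leaves most of the gene unexamined. Lethal excisions of one Drosophila P element can carry tiny indels 1–2 kb from a clean site. In worms that is only a risk, but you can check it.

Test the derivative and the insertion strain for complementation against a deficiency covering the locus. If both complement, outcross and search elsewhere. If the derivative alone fails, keep it, sequence the gene from flank to flank beside its parent, and pursue any new variant as a candidate whose role still needs testing.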